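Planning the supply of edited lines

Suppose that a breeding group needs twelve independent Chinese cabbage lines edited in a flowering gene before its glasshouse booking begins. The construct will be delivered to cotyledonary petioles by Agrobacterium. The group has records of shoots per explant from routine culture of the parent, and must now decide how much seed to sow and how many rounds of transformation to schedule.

Germinate the donor seed on 50 µM tenoxicam, and base the schedule on an inoculated pilot. Routine records overstate supply because infection removes roughly half the shoots. Seedling treatment can raise the remaining yield by about two fifths, whereas dosing during co-cultivation or shoot induction brings no gain. Infection also raises the auxin requirement, so include higher NAA levels at constant cytokinin. Add a solvent control, since the evidence is slender and that gain describes total shoots. Then divide twelve by the pilot's independent edited lines per explant to estimate the explants required, and allow a margin.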